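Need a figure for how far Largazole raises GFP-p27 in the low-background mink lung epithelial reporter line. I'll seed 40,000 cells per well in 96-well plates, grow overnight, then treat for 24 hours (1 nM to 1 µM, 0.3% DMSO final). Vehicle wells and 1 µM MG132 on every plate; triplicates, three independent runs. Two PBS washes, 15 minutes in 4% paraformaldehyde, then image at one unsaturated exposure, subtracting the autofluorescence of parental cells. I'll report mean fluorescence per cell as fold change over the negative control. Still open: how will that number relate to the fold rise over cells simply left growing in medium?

The negative control is the vehicle wells, so the two figures differ only in their denominator. Fold over medium equals fold over vehicle multiplied by the ratio of vehicle signal to medium-only signal. They would part company if DMSO itself raised GFP-p27, by stressing the cells into arrest or slowing degradation of the reporter.

Could 0.3% do that in 24 hours? Growth arrest and marked stress generally take roughly 1 to 2% DMSO or more, and 0.3% is within the range that epithelial lines routinely tolerate for a day. Ubiquitination and proteasomal turnover should carry on, keeping the reporter near its low baseline and that ratio close to one. Even a 10% shift would only turn a fivefold rise into 5.5-fold. The Largazole and vehicle wells also contain the same DMSO, so the solvent's contribution is not being credited to the drug.

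The fold change over vehicle will therefore be essentially the same as the fold rise over cells left in medium, probably within run-to-run scatter.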